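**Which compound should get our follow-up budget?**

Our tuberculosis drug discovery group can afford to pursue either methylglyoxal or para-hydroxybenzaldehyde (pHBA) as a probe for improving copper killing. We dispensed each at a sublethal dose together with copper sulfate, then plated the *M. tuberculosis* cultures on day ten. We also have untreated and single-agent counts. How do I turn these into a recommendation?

**Best answer**

Most people would fund whichever compound left fewer survivors. That could wrongly eliminate pHBA, which appears protective alongside copper but sensitizes when given 24 hours ahead. Pretreating with both just moves the problem, since methylglyoxal sensitizes simultaneously and appears protective beforehand.

Repeat with both timings and matched controls, scoring each as log10(combination/aldehyde only) − log10(copper only/untreated). Negative scores mean sensitization. At matching copper doses, compare each compound on its reproducibly sensitizing schedule, and recommend the compound and schedule together. This also checks the protective effects, which remain poorly documented.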